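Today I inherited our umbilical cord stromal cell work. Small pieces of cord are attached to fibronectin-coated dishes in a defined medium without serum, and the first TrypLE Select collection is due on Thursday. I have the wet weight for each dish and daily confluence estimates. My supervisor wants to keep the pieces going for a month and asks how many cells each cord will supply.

Most people would collect, rinse, add medium and expect a similar crop next week. I doubt that is safe here. Even a short TrypLE treatment can leave the plastic poorly adhesive, probably by removing fibronectin, and we have no serum to replace it. Cells could keep emerging only to clump or crawl back, making productive tissue look exhausted.

After every collection, I will therefore rinse out the enzyme gently and cover the dish and pieces with 10 µg/mL fibronectin in saline for 30 minutes. I will start with 5 mL per 100 mm dish at 37°C, then change to complete medium. Putting 10 µg/mL directly into the fresh medium is another option. Either way, I want to see cells spreading outward over the next few days.

This rests on limited experience with heart tissue, so cord may behave differently. I will split several cords by mass between both options and simple refeeding, then compare viable cells per milligram and second-to-first harvest ratios. The monthly estimate must wait for those counts.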